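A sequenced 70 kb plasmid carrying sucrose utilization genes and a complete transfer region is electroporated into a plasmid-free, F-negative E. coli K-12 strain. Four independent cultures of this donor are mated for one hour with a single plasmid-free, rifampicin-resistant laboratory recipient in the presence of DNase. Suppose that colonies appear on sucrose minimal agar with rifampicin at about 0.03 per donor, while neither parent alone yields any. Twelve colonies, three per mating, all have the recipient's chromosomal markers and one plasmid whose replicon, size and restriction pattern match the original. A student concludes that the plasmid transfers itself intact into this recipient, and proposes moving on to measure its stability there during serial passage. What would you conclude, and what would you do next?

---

Let's see what else could put those colonies on the plate. The donor already uses sucrose, so a rifampicin resistance mutation would let it grow. But 0.03 per donor is many orders of magnitude above the usual mutation frequency, the donor alone gives nothing, and all twelve isolates carry the recipient's chromosomal markers. Recipient mutants, or recipients feeding on sugar released by donors, fail too, because neither would contain the plasmid.

So the plasmid moved. Did it move itself? Uptake of free DNA is implausible with DNase present, especially at this frequency, and nothing suggests a phage capable of such efficient transduction. The more serious alternative is mobilization, since a mating demonstrates self-transfer only when nothing else supplies the machinery. With a wild isolate as donor, I would worry about that. Here the plasmid was electroporated into a plasmid-free, F-negative K-12 strain, the recipient has no plasmid either, and the sequence shows a complete transfer region. There is no credible helper.

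What about the word intact? Selecting on sucrose could recover just a fragment, or sucrose genes that had jumped into the chromosome. Yet every isolate has a single plasmid with the original replicon, size and restriction pattern, across four independent matings. That wouldn't detect a point mutation or exclude occasional rearranged transconjugants, but the student isn't claiming anything so strict, and resequencing would be very unlikely to change the next step.

Some mating might continue on the selection plates, or new transconjugants might pass the plasmid on. Either could affect the exact frequency, but both are still conjugation, and the conclusion doesn't depend on the number. Likewise, transfer during serial passage could return the plasmid to cells that lost it. That is part of how a conjugative plasmid persists in a population, and it would need separating only for a later claim about the mechanism of maintenance.

I'm very confident the student is right that this plasmid transfers itself intact into this recipient. I would take the verified transconjugants and start the serial passage.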